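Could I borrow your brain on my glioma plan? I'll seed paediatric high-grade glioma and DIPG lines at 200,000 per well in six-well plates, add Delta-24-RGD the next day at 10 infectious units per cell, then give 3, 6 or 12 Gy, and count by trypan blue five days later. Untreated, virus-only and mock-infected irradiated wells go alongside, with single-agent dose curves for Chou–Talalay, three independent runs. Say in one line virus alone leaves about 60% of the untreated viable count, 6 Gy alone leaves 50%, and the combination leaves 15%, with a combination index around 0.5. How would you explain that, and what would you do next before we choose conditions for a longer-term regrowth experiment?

If the treatments acted independently, you'd expect 0.6 × 0.5, or 30%, of the untreated count. You have half that, and the combination index points the same way.

Chou–Talalay grew out of enzyme inhibitors and drugs with fixed doses and smooth response curves. Your virus replicates, so its effective dose changes with time. The virus-only curve already includes that amplification, though, and the comparison with 30% needs no curve fit. Provided the fits are reasonable, this limits the index to your dose and timing without undermining the interaction.

Trypan blue counting assumes a representative single-cell suspension and freely growing controls. DIPG cells may grow as spheres and infected cells detach, so collect the floaters and dissociate consistently. You would need to lose half the viable cells specifically from the combination wells, or have crowding roughly halve the control count, to erase the effect. Neither is likely with a complete harvest and subconfluent controls. The dye also scores arrested or doomed cells as alive, so five-day counts can't tell you about lasting control.

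I'd read this as real synergy in that line, most likely through viral radiosensitisation. Adenoviral E1B-55K and E4 proteins disable the MRE11–RAD50–NBS1 complex and impair double-strand break repair, and Delta-24-RGD retains them. Radiation boosting viral output is the main alternative. Next, I'd compare all four arms for MRE11 and RAD50 levels, γH2AX or 53BP1 foci resolution over 24 to 48 hours, and infectious titre. Infection itself can raise γH2AX, so the virus-only arm matters. Lost repair proteins and persistent damage with unchanged titre would favour radiosensitisation. Then take 10 infectious units per cell with 3 and 6 Gy into regrowth, alongside the single agents, keeping the interval between infection and irradiation fixed. The 12 Gy dose may leave too little regrowth to distinguish the arms.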